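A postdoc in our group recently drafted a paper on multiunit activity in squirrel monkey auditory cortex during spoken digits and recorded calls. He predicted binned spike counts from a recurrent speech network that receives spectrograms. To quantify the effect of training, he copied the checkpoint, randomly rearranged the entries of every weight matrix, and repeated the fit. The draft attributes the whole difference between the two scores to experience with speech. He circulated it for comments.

The attribution needs another control. Rearranging a checkpoint tests whether its weight distribution is sufficient for prediction. It can also leave a network worse than one that never learned anything, possibly because large, misplaced weights saturate units and block acoustic information.

He should generate several networks from the default initialization, preserving fixed preprocessing and carrying over no learned weights or normalization statistics. He should then apply his regression, with unchanged lags, to the very spectrogram the network receives. Early untrained layers should perform similarly, and a wide deficit calls for checking saturated or silent units.

His existing difference can then be divided in two. Trained minus default-initialized is the gain from speech training. Default-initialized minus rearranged is the effect of his control. Direct comparisons are scarce and the second part varies with stimuli, so he should measure it for digits and calls separately.

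The revised figure should also carry a strong spectrogram baseline, selected on validation data with cochleagram and log-mel options, since uncompressed amplitudes set too low a bar.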